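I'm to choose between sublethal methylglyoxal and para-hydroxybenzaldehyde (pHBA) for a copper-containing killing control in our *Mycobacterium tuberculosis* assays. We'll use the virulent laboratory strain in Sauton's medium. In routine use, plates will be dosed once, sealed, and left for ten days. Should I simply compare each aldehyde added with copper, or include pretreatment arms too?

Judging different candidates under one condition can undersell whichever prefers another, much as one plasmid vector can make a protein look scarce that accumulates well from a second.

That will probably happen here. pHBA sensitizes with a 24-hour lead but appears protective alongside copper, while methylglyoxal sensitizes alongside copper and protects if given first.

But our plates get dosed only once. Whatever pHBA could achieve with a head start, it will never have one in use, so pretreatment results couldn't change my choice. I'll add each aldehyde together with a copper series around 30 µM, include the ordinary controls, and take the better killer.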